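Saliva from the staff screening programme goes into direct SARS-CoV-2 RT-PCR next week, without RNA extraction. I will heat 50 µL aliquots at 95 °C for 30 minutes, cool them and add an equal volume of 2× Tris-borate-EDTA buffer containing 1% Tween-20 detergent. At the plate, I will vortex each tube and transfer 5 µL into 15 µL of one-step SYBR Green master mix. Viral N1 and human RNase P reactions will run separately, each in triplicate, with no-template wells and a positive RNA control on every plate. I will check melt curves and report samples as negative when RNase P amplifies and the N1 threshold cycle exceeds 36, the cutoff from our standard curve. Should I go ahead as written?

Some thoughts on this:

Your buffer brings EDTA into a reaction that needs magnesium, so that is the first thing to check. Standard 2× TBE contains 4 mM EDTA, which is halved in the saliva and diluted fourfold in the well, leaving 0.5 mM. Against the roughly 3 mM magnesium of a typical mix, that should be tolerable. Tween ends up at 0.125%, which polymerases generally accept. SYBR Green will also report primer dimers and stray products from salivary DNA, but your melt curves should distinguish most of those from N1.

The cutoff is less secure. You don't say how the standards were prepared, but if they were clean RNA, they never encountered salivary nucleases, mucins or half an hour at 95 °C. Nor would they have contained any solids. Each of your wells receives 2.5 µL of unpurified saliva, and vortexing immediately beforehand ensures that debris comes with it. Does that help by recovering trapped virus, or harm by delivering inhibitors? Either is plausible on paper, and only experimental evidence, so far limited, suggests that the harm can dominate. Mixed samples can lose enough N1 signal to fall beyond your cutoff while RNase P looks normal, so the report would give no hint of trouble. Results vary between laboratories, however, and your master mix may be more tolerant.

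Don't run it quite as written. Mix in the buffer, let each tube settle for at least five minutes, and sample the top without disturbing the sediment. Before screening, spike separate donors' negative saliva with inactivated virus, process it fully, and compare settled with vortexed aliquots, which also shows whether your cutoff holds in saliva. I expect fewer false negatives this way, though some will remain, so use extraction when a negative conflicts with symptoms.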